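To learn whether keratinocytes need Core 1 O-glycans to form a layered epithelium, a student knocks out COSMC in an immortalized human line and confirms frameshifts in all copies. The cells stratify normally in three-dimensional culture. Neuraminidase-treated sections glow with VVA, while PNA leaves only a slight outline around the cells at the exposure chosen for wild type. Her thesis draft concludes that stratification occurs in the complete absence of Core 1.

**1. Which assumption does her conclusion depend on?**

She assumes that the Core 1 synthase, C1GALT1, cannot work at all without COSMC. Yet human cells can express COSMC2, a close relative formerly regarded as a pseudogene, which seems to keep a little synthase active. The outline could be real Core 1 in perfectly edited cells, and a small amount might suffice for stratification. VVA demonstrates plentiful Tn without showing that every chain is truncated.

**2. How can she find out what the outline represents?**

The decisive addition is tissue grown from a C1GALT1 knockout of the same line. She should process it beside wild-type and COSMC-knockout tissue, applying neuraminidase before PNA and VVA so that sialic acid hides nothing. Adjacent sections should receive no lectin or lectin plus competing sugar, although competition establishes only that the binding involves carbohydrate.

Next, she should image both knockouts at the same longer exposure. From matched, unsaturated images, she can calculate (K − B) / (W − B), where K is the COSMC knockout's PNA intensity, B is the synthase knockout's, and W is the wild type's. The ratio compares staining and does not count extended glycans.

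She should also examine the pattern. Isolated, fully bright patches suggest mixed cells, whereas an even outline exceeding B suggests residual synthesis. Finally, she can remove COSMC2 as well, using guides and primers that tell the homologs apart. Loss of the outline would implicate it, and partial recovery on re-expressing COSMC2 would strengthen the case.

**3. What may she claim?**

For now, she may say that stratification tolerates strongly reduced Core 1, noting possible COSMC2 activity. That mechanism rests on sparse lectin evidence and may not apply to keratinocytes. To call Core 1 dispensable, she needs normal layering in verified cells lacking either the synthase or both chaperones.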